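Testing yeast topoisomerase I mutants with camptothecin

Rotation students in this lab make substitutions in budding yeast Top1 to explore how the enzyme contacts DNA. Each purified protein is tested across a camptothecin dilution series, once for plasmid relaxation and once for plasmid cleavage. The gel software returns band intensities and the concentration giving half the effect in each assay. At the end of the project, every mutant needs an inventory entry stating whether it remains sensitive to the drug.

1. Compare drug-free relaxation by mutant and wild type. A preparation that is largely inactive will cleave little DNA and could pass for resistant.

2. Run replicate cleavage titrations with equal enzyme and DNA concentrations, including solvent-only lanes. Continue until the signal stops rising, because an unfinished curve cannot establish a maximum.

3. Quantify nicked plasmid, since Top1 cuts one strand. Use an ethidium bromide gel to separate it from relaxed, closed circles.

4. Express that band as a percentage of input DNA, and turn off any option that sets each curve's top to 100%. This is the most important setting. Rescaling makes a mutant that barely responds look as strong as wild type.

5. Fit cleavage = baseline + A × c^h / (CC50^h + c^h). The drug concentration is c, the Hill slope is h, the midpoint is CC50, and the net maximal cleavage is A. Give each protein its own drug-free baseline so that existing nicks are not credited to camptothecin.

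6. Record A(mutant)/A(wild type) and its uncertainty across replicates. The software's halfway values cannot replace this ratio. CC50 may decrease while cleavage collapses, and relaxation may be inhibited normally with few complexes trapped. Disregard a CC50 from an almost flat curve, as its error can exceed its value.

7. Enter "sensitive" only if A and potency are both preserved. Enter "biochemically resistant" for a markedly reduced A or increased CC50. A loss of around fivefold or more is a rough guide rather than a validated threshold, so enter smaller losses as "partial". If normal halfway values are all you have, enter "potency retained, undetermined" until the gels are quantified.

8. Compare camptothecin survival in yeast strains differing only at TOP1. The arithmetic holds for any poison, but the supporting evidence comes from a few bacterial type II enzymes, so yeast calls deserve their own check.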